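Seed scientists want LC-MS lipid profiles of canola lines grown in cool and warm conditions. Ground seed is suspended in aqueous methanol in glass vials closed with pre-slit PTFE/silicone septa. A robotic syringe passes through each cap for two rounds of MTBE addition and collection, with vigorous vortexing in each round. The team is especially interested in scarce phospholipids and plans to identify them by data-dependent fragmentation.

**1. Which materials will the solvent actually touch?**

It will touch every layer of the septum. Repeated needle entries fracture a PTFE facing, and a slit probably exposes silicone from the outset. Vortexed MTBE then extracts polysiloxanes, which can suppress scarce lipids and take fragmentation scans away from them.

**2. How should the team equip the robot?**

The biggest gain comes from closing the vials with PTFE alone, as plain discs. Expect siloxane peaks to shrink on the order of a hundredfold, whereas a red rubber backing helps much less. Pair the discs with a conical needle that opens at the side (style 5). Blunt needles can cut plugs from them, and bottom-port cones can still clog. Because the punctures remain open, spike labeled standards before extraction, keep the queue near 4°C, and finish promptly.

**3. How can they confirm that it works?**

The size of the benefit is not established for every platform. They should compare closures using fully pierced and vortexed blanks, tracking the ion series at 74.019 Da intervals. They should also check for fragments, leaks, and weight loss, then measure recovery, linearity, precision, and carryover.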